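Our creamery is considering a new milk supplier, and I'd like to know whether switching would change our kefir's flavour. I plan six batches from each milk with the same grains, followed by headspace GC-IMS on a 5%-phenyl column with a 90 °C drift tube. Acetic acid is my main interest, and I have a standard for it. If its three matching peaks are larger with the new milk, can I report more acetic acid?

That match alone won't support the claim. On one setup with your column type, two acetic acid peaks are closely matched by ethyl acetate and another by diacetyl, and grain kefir can contain both. The same setup can fail to show the acid at hundreds of mg/L. You could mistake a fruity or buttery change for a vinegary one.

You may wonder why the acid wouldn't show. The likely reason is poor instrument sensitivity to it, leaving the aroma compounds to supply the peaks. However, pH and matrix affect its release into the headspace, so part of the signal could be acid. You needn't settle that to compare suppliers. You do need the following checks, since labs' experiences differ even with this kind of column.

1. Measure acetic acid in all twelve batches with a separate liquid assay.
2. Add ethyl acetate and diacetyl to your standards, and run each of the three alone under your sample conditions. This is the key step for exposing shared positions.
3. Compare batches showing the peaks with similar kefirs holding at least as much assayed acid. If the peaks are absent from those, tentatively relabel just the ones that match your two new standards.
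4. Divide one sample, double the acid in half of it, and bring both halves to the same pH. A peak that doesn't grow isn't reporting acid. One that grows must still pass step 2.
5. If diacetyl overlaps, heat the drift tube to about 120 °C, provided yours allows it, to move diacetyl to shorter drift times. Repeat all three standards to verify that setting, and watch for interference from the kefir's ethanol.
6. If heating is impossible or leaves either overlap, try a polar column and check the standards there.

Until the acid peaks separate and respond, keep that name off them and compare the suppliers' acid levels by the liquid assay.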